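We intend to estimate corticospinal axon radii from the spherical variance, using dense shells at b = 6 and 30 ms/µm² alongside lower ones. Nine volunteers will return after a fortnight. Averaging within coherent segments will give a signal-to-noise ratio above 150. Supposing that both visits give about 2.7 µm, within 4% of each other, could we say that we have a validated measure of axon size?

Noise is the first thing most reviewers would query, but your averaging clears the usual target of 100.

Your evidence, however, would be a method agreeing with itself, and a repeat can only test the steps that it changes. A PCR product from long DNA repeats shows the same peaks on reinjection, even when an independent reaction would put them elsewhere.

Your second visit is such a reinjection, because it reuses the single-cylinder model. You could claim repeatability, while 2.7 µm might still overstate the axons. Variance does cancel glial somas, but simulations indicate that thick processes get through, enlarging this radius and usually enlarging the spherical-mean radius further. Their contribution in vivo is unsettled.

Calculate that spherical-mean radius from the same shells. It must match yours if the model holds, yet it can be equally repeatable and systematically higher. Look for no paired offset in each segment, and for concordance between estimators approaching that between visits. Passing is necessary, though it doesn't prove specificity. If they disagree, simulate your noise and sweep plausible diffusivities, particularly the parallel one. Should the gap remain, describe both as effective MR radii and drop the claim to measure axons alone.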